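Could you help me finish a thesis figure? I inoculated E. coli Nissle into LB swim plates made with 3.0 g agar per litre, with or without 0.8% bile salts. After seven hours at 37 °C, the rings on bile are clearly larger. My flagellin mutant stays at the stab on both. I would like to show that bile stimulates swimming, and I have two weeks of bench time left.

Spend the first week at the microscope. Bile can weaken soft agar at doses as low as 0.1%, so your rings may be larger because the cells meet less resistance. Your mutant could stay put in either gel.

Grow cultures with and without bile and film them in those same broths. Compare the proportion swimming and their speed, calculated as track length divided by duration. This should be your main panel.

In the second week, pour bile plates at 3.0, 3.5, 4.0 and 4.5 g agar per litre. The extent of softening is poorly known, so measure how far identical beads sink in a set time on sterile plates at 37 °C. Match your control by that reading, never by ring size. Run adjacent agar concentrations with and without bile, then plot ring expansion rate against firmness. Separation at similar firmness supports a biological effect, especially if growth is similar.

You can also transfer washed mid-log cells from both broths straight to bile-free plates and measure early. Finding no difference would leave the question open, because the cells may recover.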